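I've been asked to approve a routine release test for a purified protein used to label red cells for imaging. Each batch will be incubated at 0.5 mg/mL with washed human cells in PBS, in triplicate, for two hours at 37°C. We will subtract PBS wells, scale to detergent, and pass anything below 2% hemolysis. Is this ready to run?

The limit is small, and the verdict hangs on subtracting a control kept under different conditions. That only works if the sample suffers the same background loss. If the control suffers more, I subtract damage that never occurred in the sample.

I remember this from light-driven water disinfection. Bare rough plastic removes bacteria, probably because they stick, but coated plastic removes few in the dark. Correcting for the bare material makes the coating look weaker than it is.

My equivalent is PBS. Washed cells can break in it, and protein can protect them, probably by covering the well and the membrane. So the error would favour passing bad batches. A gap of just a few percent of full lysis would be larger than our limit, and triplicates wouldn't expose it.

I'll amend the plan before signing. Zero will be bovine serum albumin (BSA) in the same PBS at matching molarity, with a mass-matched set if the sizes are very different. The release value becomes 100 × (batch − BSA)/(detergent − BSA). I'll keep PBS wells to measure the gap on our plates, but no batch will pass simply for matching them.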